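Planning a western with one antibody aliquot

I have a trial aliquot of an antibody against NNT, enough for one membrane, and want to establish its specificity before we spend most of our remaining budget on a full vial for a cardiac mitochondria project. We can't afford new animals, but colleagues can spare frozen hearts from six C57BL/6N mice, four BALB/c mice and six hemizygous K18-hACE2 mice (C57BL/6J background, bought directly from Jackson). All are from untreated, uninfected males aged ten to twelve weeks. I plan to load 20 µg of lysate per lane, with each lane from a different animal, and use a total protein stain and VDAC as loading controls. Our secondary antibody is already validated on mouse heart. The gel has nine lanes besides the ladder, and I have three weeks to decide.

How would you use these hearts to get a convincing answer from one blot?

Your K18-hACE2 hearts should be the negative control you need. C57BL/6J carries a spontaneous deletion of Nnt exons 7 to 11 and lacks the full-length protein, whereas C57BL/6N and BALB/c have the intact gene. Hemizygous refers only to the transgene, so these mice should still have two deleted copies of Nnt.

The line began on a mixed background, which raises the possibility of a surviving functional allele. Do we know that it was bred out of these animals? The background label and supplier give us neither their breeding history nor their Nnt genotype. Even one intact copy could produce a genuine band in a supposedly negative lane, and you would spend your only membrane rejecting a good antibody. With three weeks available, that risk is easy to remove.

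Take a scrap of each of the six K18-hACE2 hearts and run a PCR that distinguishes intact from deleted Nnt, with 6N DNA as the intact reference. Count only homozygous deletion hearts as negatives. If none qualifies, ask colleagues for verified deficient tissue before opening the aliquot.

Then load up to three confirmed negatives, interspersed with three 6N and three BALB/c hearts, at 20 µg each with your planned loading controls. Buy the vial if a dominant band near 110 kDa appears in the intact hearts and is absent from the confirmed negatives. If it persists at similar strength in those negatives, keep your money.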